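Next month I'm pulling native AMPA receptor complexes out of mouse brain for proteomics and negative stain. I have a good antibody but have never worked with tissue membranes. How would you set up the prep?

I'd immunopurify from washed membranes, working at 4 °C with protease inhibitors.

- Homogenize 5 to 10 forebrains in buffered 0.32 M sucrose. Clear at 1,000 g for 10 minutes, pellet at 100,000 g for 45 minutes, and wash hypotonically.
- Extract at 2 mg/mL protein in TBS with 1% digitonin for two hours, then ultracentrifuge. DDM is cheaper but can strip auxiliary subunits.
- Bind to covalently coupled antibody for two hours and wash in 0.1% digitonin.
- Elute the proteomics portion with SDS. Run triplicates with knockout or IgG controls.
- Elute the rest with epitope peptide (or capture with a cleavably tagged Fab), run Superose 6, and stain at 10 to 20 µg/mL with uranyl formate.

Pilot one brain first, blotting every fraction without boiling.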